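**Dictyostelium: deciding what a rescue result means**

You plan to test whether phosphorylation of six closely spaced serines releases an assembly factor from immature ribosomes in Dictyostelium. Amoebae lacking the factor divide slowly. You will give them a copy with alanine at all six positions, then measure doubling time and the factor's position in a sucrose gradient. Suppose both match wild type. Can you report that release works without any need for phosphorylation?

**Interpretation.** Treat that result as inconclusive. A fully substituted cluster can look healthy even when a partly substituted one causes slow growth and failed release. This happens in budding yeast Ltv1 and is untested for your factor. The additional alanines might weaken binding so that the protein falls off unaided, or reshape the region so that phosphorylation elsewhere is enough.

**Procedure.**

1. Build several partial alanine mutants in the same cloning round as the full one. This step matters most, because repeating measurements on the full mutant cannot reveal a defect it lacks. Subsets differ in effect, so try, for example, the first three serines, the last three and the middle four.

2. Express each in the knockout from the same vector. Include the full mutant, the wild-type gene and empty vector.

3. Measure doubling times side by side under the same conditions.

4. Separate extracts on 7–45% sucrose gradients and immunoblot the fractions. Look for a shift of the factor from the free pool into the particle fractions. Probe RNA from the same cultures for accumulation of the relevant rRNA precursor.

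5. If any subsets are defective, change the serines of the worst one to glutamate and repeat the assays. Glutamate imitates phosphate imperfectly, but recovery supports a role for negative charge.

6. If the kinase is known, and is essential only while the factor is present, test for bypass. Remove the kinase from cells carrying wild type, the full mutant or empty vector. Survival of just the last two supports bypass, while survival with empty vector alone argues against it.

**Decision.** Hold the report until the partial mutants have been scored. If one stays on the particles, report that the cluster affects release, even with a normal six-alanine result beside it, and use that subset for further work.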